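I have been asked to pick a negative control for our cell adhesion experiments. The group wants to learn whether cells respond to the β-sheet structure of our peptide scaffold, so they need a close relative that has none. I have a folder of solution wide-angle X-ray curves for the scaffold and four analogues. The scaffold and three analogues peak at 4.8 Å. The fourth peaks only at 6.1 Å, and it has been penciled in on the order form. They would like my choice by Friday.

The whole cell experiment depends on this control really lacking sheets, and these curves can't tell me that. Peptides can form β-sheet fibrils without showing the 4.8 Å reflection, because what diffracts depends on the entire lattice. The 6.1 Å peak could even be the sheets stacking, although it is short of the 8–12 Å I'd normally expect. If so, we would be comparing two β-sheet materials, and similar adhesion could wrongly convince us that sheets don't matter.

I'll hold the order and get an infrared spectrum first. I need to remove the trifluoroacetate, use D₂O, and reproduce the X-ray sample's concentration, acidity, counterion and age. I'll also request cryo-electron microscopy and small-angle scattering.

If I see fibrils and a strong, narrow band near 1620 cm⁻¹, this analogue is a differently packed β-sheet and we need another control. If the band is absent, it remains a candidate, and I'll check it again under culture conditions.

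I won't claim to have identified the 6.1 Å spacing. The stacking idea has little direct support and would need aligned-sample diffraction. My choice of control doesn't have to wait for that.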